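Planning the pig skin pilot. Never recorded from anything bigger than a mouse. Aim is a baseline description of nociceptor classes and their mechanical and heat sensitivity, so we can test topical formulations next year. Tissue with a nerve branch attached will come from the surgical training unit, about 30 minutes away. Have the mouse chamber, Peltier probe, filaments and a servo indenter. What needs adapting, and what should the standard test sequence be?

The main adaptation is keeping thick skin oxygenated, so use the first two or three sessions to establish viability.

Request unscalded, uncauterized skin with 4 to 5 cm of nerve, no local anesthetic and minimal warm ischemia. Transport it in cold, pregassed synthetic interstitial fluid. Trim the fat while sparing nerve branches, and use a larger chamber at 32 °C, flowing at about 15 to 20 mL/min. Mount it epidermis up on mesh, perfused underneath, to suit next year's topicals. Expect tougher desheathing. If survival is poor, start dermis up.

Use this sequence:

1. Search electrically as well as mechanically, since pigs have mechanically insensitive nociceptors.
2. Measure conduction velocity and record two minutes of spontaneous activity.
3. Measure activity dependent slowing at 2 Hz for three minutes, then allow ten minutes of recovery. Silent nociceptors slow most.
4. Map the field and determine filament thresholds, extending to about 600 mN. Filaments are widely spaced and may miss a topical's effect, so also record force at the first spike during a feedback-controlled ramp on the most sensitive spot. Work out the range and rate for pig skin in the pilot, then keep rate and tip fixed.
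5. Apply ascending five second force steps a minute apart, checking that your indenter reaches about 500 mN.
6. Test cold, then heat from 32 to 50 °C at 1 °C per second, measuring surface temperature. Heat goes last because it sensitizes.

In some units, repeat the tests after 30 to 60 minutes of vehicle, as that variability will determine next year's sample size.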